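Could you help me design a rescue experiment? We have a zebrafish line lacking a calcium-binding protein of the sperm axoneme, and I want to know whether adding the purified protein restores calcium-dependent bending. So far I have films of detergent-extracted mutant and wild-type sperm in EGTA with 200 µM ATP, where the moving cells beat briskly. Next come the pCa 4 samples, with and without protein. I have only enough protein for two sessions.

Most people would keep the working EGTA recipe and simply add calcium. That could leave even your wild type motionless and waste the protein. Extra ATP speeds the beat while reactivating fewer sperm, and at pCa 4, 150–200 µM can abolish beating.

Settle the ATP level before thawing any protein. Fix ADP at 50 µM to reduce frequency variation, and test wild-type sperm at 50, 100, 150 and 200 µM ATP in both 0.1 mM EGTA and 0.1 mM CaCl₂. Count the fraction beating separately from frequency. Take the level giving the most steady beaters in calcium, probably near 50 µM, even though they look sluggish. Evidence for the exact cutoff is thin, so run this in your own buffer, including the protein's storage buffer.

Use that level for wild type, mutant and mutant plus protein, and refilm the EGTA controls. For each head-attached cell, pool tangent angles from at least five frames across one cycle and fit them against arc length: θ(s) = κs + b. Rescue should shift the mutant's calcium response in |κ| toward wild type. Report the fraction beating too.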